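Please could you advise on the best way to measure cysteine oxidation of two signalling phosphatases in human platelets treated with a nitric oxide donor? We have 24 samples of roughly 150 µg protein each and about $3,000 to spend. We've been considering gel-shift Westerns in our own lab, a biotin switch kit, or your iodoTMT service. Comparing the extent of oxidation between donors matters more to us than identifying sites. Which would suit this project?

I'd use gel-shift Westerns with a PEG-maleimide tag. They give a percentage oxidized within each lane, which suits donor comparisons, and should fit your budget. Untagged gels would miss S-nitrosylation, which causes no visible shift.

1. Lyse in SDS with 50 mM NEM and 1 mM EDTA, protected from light. Existing lysates made without a thiol blocker may need recollecting.
2. Take 50 µg, block for 30 minutes at 50°C, and remove the NEM by acetone precipitation.
3. Reduce with 10 mM DTT for 30 minutes, then precipitate and wash thoroughly.
4. Label with 2 mM PEG-maleimide (5 kDa) in SDS at pH 7 for an hour.
5. Blot 15 to 20 µg per phosphatase and divide shifted signal by total signal.

Pilot this on spare platelets with untreated, diamide-treated and no-DTT controls. Include a no-PEG lane too, because the tag can weaken transfer and antibody binding. If the summed bands fall short of that lane, the ratio will underestimate oxidation, so measure loss of the unshifted band against a matched no-PEG lane instead, normalizing both to total protein stain. Run each donor's samples together, with a pooled reference on every gel.

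The biotin switch is better if you need evidence of S-nitrosylation specifically, but 150 µg is marginal and variable recovery could obscure donor differences. IodoTMT is better for identifying sites, but 24 samples need at least four sixplex sets, probably exceeding your budget, and could still miss the relevant peptides.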